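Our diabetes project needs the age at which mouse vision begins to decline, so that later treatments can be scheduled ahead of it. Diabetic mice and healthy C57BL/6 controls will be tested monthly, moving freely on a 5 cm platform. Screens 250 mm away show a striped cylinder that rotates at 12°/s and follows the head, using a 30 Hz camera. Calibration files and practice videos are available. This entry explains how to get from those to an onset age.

Every score from this rig arises from an exchange in which the mouse moves the display and the display moves the mouse. Fast recentering expands stripes on one side, which can startle the animal like a looming object. Its jerk shifts the cylinder again. The resulting agitation could lower apparent acuity by an unknown amount and misdate the decline, so complete steps 1 to 4 before baseline testing.

1. Slow the recentering deliberately. Set the center to the average of the 20 most recent head positions, filling the buffer at first with the earliest valid one. This turns jumps into glides lasting about 0.7 seconds. Avoid One Euro filters and dead zones, which let abrupt movements through.
2. Apply the average only to the center. Filtering stripe rotation or scored head angles would alter the stimulus or the response being measured.
3. Tune on live mice, since practice videos cannot react. Log head and center positions, and look for jerks that both follow and cause shifts. Extend the window gradually until these bouts vanish. Trust this check over the starting value, because support for the loop is observational and no optimum is established.
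4. Confirm that the lag is tolerable. Offset divided by screen distance approximates the largest spatial frequency error, so 10 mm costs about 4% until the animal settles.
5. Lock the window across groups and months, so that settings cannot imitate disease. After software, latency or frame rate changes, preserve its duration and recheck for agitation.
6. Score the fraction of frames with head velocity within 9°/s of the stimulus. To remove chance matches, subtract the score of stationary-grating trials evaluated against the same velocity trace.
7. Fit a logistic to the descending side of the spatial frequency curve, taking its half-maximum as acuity. As a check, controls should peak near 0.2 cycles/degree and reach threshold near 0.4.
8. Find the first visit at which diabetic mice show a sustained deficit against controls, using a margin chosen beforehand. Report onset as lying between that visit and the previous one, because monthly testing cannot place it more finely.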